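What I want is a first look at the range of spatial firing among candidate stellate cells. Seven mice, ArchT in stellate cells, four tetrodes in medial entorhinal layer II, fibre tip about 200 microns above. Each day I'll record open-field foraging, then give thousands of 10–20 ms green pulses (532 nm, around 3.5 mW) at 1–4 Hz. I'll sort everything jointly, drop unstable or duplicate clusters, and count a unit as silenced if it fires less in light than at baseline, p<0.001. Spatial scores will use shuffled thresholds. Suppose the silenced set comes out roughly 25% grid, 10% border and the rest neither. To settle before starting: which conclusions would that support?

It helps to follow a spike from the cell to your final tally. It must first be picked up and sorted, so silent and poorly isolated cells are left behind. Joint sorting and removing duplicates protect the next step, provided duplicates are also checked across days. The unit must then fire enough for a reduction to be detectable, and receive enough light. Sparse firers and weak expressers will sometimes be missed, although thousands of pulses and a fibre 200 microns away should keep that loss moderate. It limits how representative your percentages are, without creating any firing pattern.

Units can also enter the silenced set indirectly, by losing excitation from stellate cells. Your pulses are long enough for this, and your test could detect a small dip. However, stellate cells act locally mainly through inhibitory interneurons, so neighbouring principal cells should more often be disinhibited than suppressed. The likeliest intruders are fast-spiking interneurons, which would land in the neither group. Even if they made up a fifth of the set, removing them would only move grid cells from 25% to about 31% and border cells to about 13%. Waveform width and suppression latency in your existing recordings will let you check this.

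Light could also suppress firing by heating, but your average power is at most about 0.3 mW, and slight warming would not switch on and off with each brief pulse. The spatial maps are recorded beforehand in any case.

The result would support the first look you want: active candidate stellate cells are functionally mixed, with a substantial grid minority, a smaller border group and a majority meeting neither criterion. Treat the percentages as approximate, especially the border figure, since a 95th-percentile threshold passes about 5% by chance. It would not show that the remainder are non-spatial, or that stellate cells are richer in grid cells than other types.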